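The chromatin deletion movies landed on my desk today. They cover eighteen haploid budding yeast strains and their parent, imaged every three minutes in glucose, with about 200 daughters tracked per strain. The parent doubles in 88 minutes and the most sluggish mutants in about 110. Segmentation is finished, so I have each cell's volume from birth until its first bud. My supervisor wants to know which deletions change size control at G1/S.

A quick comparison of budding sizes would make my sluggish strains look as though they had lost an inhibitor. For a given birth size, G1 length barely responds to growth rate in this range. Log volume gain equals growth rate times duration, so doubling in 110 minutes rather than 88 removes a fifth of it without any change in timing.

I should therefore score the wait itself. Within shared birth-size bins, I will take mutant minus parent median G1 minutes, then average across bins. Negative values suggest a lost brake, and positive values a lost activator.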